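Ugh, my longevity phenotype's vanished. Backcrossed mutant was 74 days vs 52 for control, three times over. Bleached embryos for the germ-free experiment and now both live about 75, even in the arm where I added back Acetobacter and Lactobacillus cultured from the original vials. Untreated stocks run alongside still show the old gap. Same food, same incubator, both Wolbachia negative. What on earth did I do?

You probably cured your control of an infection. Your mutant stayed put while the control gained 23 days, suggesting that bleaching removed something harmful that your cultures didn't restore. The mutant either never carried it or resists it. Healthy wild types can reach medians of 70 to 90 days at 25°C, so 52 was the suspicious number.

1. A virus is my best bet, particularly Nora virus, which is common in healthy-looking stocks, followed by Drosophila A or C. These spread through faeces and contaminated eggshells, are cleared by bleaching, and won't grow on plates. Run RT-qPCR on both genotypes, bleached and untreated, with a positive control. Include flies at least three weeks old, since Nora titres are often low in routine stocks.
2. A bacterium or fungus missed by your add-back comes next. Plate untreated homogenates on LB, MRS and yeast medium, then add back anything peculiar to the controls. Check squashes for microsporidian spores too.
3. Your add-back may not have established. Plate aged recolonised and untreated flies, and reinoculate if the loads differ substantially.

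The PCR is quickest, but transmission is the decisive test. Homogenise untreated controls and feed both bleached genotypes either crude homogenate, a 0.22 micrometre filtrate, or buffer. If the filtrate shortens life, that points to a virus even if your PCRs are negative. If only the crude material does, pursue a cellular microbe. If neither does, try housing clean flies in vials soiled by untreated control males, and repeat the bleaching independently.

If equal exposure restores the gap, your mutant has a real resistance or tolerance phenotype, and pathogen loads will help distinguish them. If both die equally early, the original gap probably reflected the stocks' infection histories.

Keep the untreated stocks, handle them separately from the clean ones, and freeze some of each at minus 80°C today, since they're your evidence. Retest aged flies from each future cohort, because routine flipping may reinfect clean stocks.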